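High ammonium sulfate suppresses copper inactivation of the serpin PAI-1 at pH 7.4, so keeping a high-salt buffer throughout to stabilise the protein makes it look resistant. Raising the salt from 100 to 250 mM moves the dose that halves activity in a 30-minute challenge from roughly 150 µM total Cu(II) to beyond 1 mM.

The cause is unknown. The salt may stabilise the protein or weaken binding at an inactivating site. Alternatively, it may lower free copper by supplying ammonia, which binds Cu(II). Copper still binds tightly to PAI-1 in cold, high-salt buffer, but that N-terminal site does not drive inactivation, so do not choose doses from its affinity.

Run the challenge at low salt, which gives a measurable dose response. Expect to lose about a quarter of the activity even without copper.

1. Prepare 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, with zero and 5–1000 µM CuSO₄. Copper lowers the pH, so readjust with NaOH.
2. Add PAI-1 to 4 µM, counting any salt it brings, and incubate for 30 minutes at 37 °C. Keep the timing fixed, because the midpoint depends on it.
3. Add equimolar tPA and quantify the complex by gel densitometry.
4. Subtract background, normalise to the incubated copper-free control, and read your dose from the curve.

Sensitivity probably returns once high salt is removed, but immediate recovery on dilution isn't established. For a high-salt stock, compare 0, 20, 150 and 1000 µM copper in storage buffer and after dilution to 100 mM salt, matching pH and protein concentration. If only the diluted sample responds, try diluting just before each challenge. If neither responds, look for carried-over chelators.

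The masking holds for recombinant PAI-1 free of vitronectin, both wild-type and a variant lacking the tight site. It shouldn't be assumed for other stabilisers or metals, and its size may differ with another protein or pH. In general, the effect of a total copper dose depends on the buffer, and ammonium salts supply more copper-binding ammonia as pH and temperature rise. In similar work, simply keep ammonium low and equal across samples, and set the dose in the final assay buffer.

Staying in high salt is right for copper-free handling, or for asking whether copper contamination damages that formulation itself. For calorimetry of the tight site, 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, at 10 °C is workable, provided you report the affinity as specific to those conditions. If you need copper to inactivate free PAI-1, as when screening protective agents, use 100 mM ammonium sulfate.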